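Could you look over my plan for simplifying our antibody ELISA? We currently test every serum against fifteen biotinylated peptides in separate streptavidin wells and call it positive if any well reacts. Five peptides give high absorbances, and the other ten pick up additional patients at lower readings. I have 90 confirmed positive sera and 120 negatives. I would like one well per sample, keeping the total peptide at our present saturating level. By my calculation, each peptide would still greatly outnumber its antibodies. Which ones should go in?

The usual approach is to include every peptide that adds a patient and expect the signals to sum. However, the combined well typically reads lower than the serum's best individual well, and the shortfall grows with each addition. Your excess calculation offers no protection, because the likely problem is spacing. Among fifteen peptides, only about one neighbor in fifteen is a match, so antibodies probably attach by a single arm and rinse off. The extra patients found by your ten weaker peptides are the ones most likely to vanish.

Here is what I would do.

1. Reserve some positives and negatives for confirmation. Using the rest, order the peptides by signal size and recognition frequency, discounting borderline hits.
2. Make your first pool from the five strong peptides, each at one fifth of the total. Ideally they represent several proteins. This is the main decision, because strong peptides usually give up only a few sensitivity points, whereas moderate ones may give up twenty or more.
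3. Test the pool and individual peptides side by side, using one conjugate and substrate. Include faint and single-peptide reactors, and subtract every serum's no-peptide reading.
4. Derive the pool's cutoff from your negatives, since pooling can raise it.
5. Compute retention as pooled signal divided by highest individual signal, with a separate estimate for faint reactors. A serum needs a best signal of about cutoff divided by retention to survive. If retention were one half, it would need twice the pool's cutoff.
6. Try the weaker peptides one at a time, resetting the cutoff each time. Keep one only when patients gained outnumber patients lost at the same specificity.
7. On the reserved sera, compare the finished pool with all fifteen separate wells and with your best single peptide.

Small pools have worked well in some labs and poorly in others, so let your own comparison decide. If the loss is too large, stay with separate wells or look for stronger epitopes.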